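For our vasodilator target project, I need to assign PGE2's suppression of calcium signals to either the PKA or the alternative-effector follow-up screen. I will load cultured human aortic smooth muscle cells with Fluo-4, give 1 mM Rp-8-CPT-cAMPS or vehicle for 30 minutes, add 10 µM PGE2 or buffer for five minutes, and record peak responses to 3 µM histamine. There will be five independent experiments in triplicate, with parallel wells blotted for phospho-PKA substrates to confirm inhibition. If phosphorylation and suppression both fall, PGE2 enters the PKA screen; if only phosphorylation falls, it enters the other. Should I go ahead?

My rule treats surviving suppression as evidence against PKA, which only works if the inhibitor reaches the relevant kinase and keeps it off. Rp-8-CPT-cAMPS competes with cAMP, and 10 µM PGE2 is probably far above what maximal suppression needs. Near the cyclase, cAMP could outcompete the inhibitor even while PKA elsewhere is blocked. The blot averages over the whole cell, so phosphorylation could fall while suppression persists, sending a PKA-dependent response into the wrong screen. I cannot tell how much signalling reserve these cells have, but five experiments would simply repeat any such error.

The compound itself is also a risk. At 1 mM, a lipophilic analogue could affect phosphodiesterases, other cAMP-binding proteins or even the histamine receptor. My inhibitor-plus-buffer wells would reveal a reduced histamine response, but could not rescue the comparison if little signal remained to suppress. Lowering the dose would worsen the competition problem. PKI avoids that trade-off because it binds the free catalytic subunit, however much cAMP is present.

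The calcium measurement worries me less. Fluo-4 saturation is unlikely to conceal substantial suppression at a moderate histamine dose, and matched wells in triplicate should absorb loading differences. Five minutes is ample for cAMP signalling, and the blot would expose outright failure of inhibitor entry.

I will not run it as written. I will replace the analogue with virally expressed PKI, using an inactive PKI mutant as its control, and replace the single PGE2 dose with a series from 0.1 nM to 10 µM, keeping the buffer wells and parallel blots. A reproducible rightward shift or loss of suppression sends PGE2 to the PKA screen, even if the top dose still works fully. It goes provisionally to the alternative screen only if the curve is unchanged while PGE2-evoked phosphorylation is abolished. An unchanged curve with partial inhibition leaves it unassigned.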